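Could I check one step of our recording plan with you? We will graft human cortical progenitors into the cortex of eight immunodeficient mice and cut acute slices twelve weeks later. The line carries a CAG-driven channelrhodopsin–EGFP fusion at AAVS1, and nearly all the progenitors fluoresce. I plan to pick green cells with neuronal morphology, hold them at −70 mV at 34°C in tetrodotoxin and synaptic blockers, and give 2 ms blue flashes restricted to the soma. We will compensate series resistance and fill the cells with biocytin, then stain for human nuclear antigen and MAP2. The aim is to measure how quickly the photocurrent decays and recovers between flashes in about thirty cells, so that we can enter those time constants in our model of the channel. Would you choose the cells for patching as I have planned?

Choosing green cells means choosing those that still express the construct well after twelve weeks, and even CAG at AAVS1 can be partly silenced as cells differentiate. That would bias an estimate of how much of the graft responds to light. Your quantities, though, are the closing and recovery rates of the channel. The number of channels mainly sets the size of the current, while its time course depends on the protein, voltage, temperature and illumination, which you are holding constant. A silent cell would have no kinetics to contribute.

Brightness could still matter through the recording, since large currents produce larger voltage errors and distant membrane is poorly clamped. You have dealt with both by compensating series resistance and lighting only the soma. For scale, 500 pA across an uncompensated 4 megohms shifts the voltage by 2 mV, too little to change these rates much. Tetrodotoxin and the synaptic blockers remove the spikes and network currents that could otherwise distort the decay.

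Could you patch a mouse neuron by mistake? The fusion sits in membranes, so a host soma wrapped in green graft processes might look labelled. With transmission blocked, however, it would give no direct photocurrent, costing you a little time without adding a false time constant. The biocytin fill and human nuclear antigen stain will confirm origin, and MAP2 will help expose any glial cell that looked neuronal. The human neurons will vary in maturity at this age, but that affects their firing far more than the gating of an introduced channel under voltage clamp.

So yes, I would choose the cells exactly as you propose. I cannot predict the scatter, but about thirty cells from eight mice should show it adequately, and I see little room for selection to shift the averages. Go ahead, and enter the values in your model as the kinetics at −70 mV and 34°C for your flash protocol.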